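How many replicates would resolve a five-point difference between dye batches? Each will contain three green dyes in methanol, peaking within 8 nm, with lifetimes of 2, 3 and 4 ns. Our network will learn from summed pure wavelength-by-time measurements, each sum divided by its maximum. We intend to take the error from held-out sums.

Your error estimate shares its construction with your training data, and tests built alike can overlook the same fault. In mouse sections, two antibodies can both miss a repeat protein that extracts contain, possibly because it is inaccessible to both.

Here the network will probably exploit small spectral differences that held-out sums reproduce but real mixtures may not. Your estimate could hide a ten-point bias that no replication removes.

Change the input before counting replicates. After summing, divide each wavelength channel's decay by its own peak, drop dim channels with one fixed mask, and retrain. Process real samples identically. The evidence for this is thin, so compare both scalings on pipetted mixtures five points apart. If that difference is recovered, calculate replicates from their scatter.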